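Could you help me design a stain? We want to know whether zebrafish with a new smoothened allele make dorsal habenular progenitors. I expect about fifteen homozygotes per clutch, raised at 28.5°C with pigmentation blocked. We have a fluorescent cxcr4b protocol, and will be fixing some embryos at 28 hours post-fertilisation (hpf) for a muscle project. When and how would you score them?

Before borrowing those embryos, consider that you'd be relying on a marker at an age chosen for another purpose. A marker is only known to be exclusive where someone has checked, and elsewhere it can report something that isn't there. Biochemists who use c-Jun to detect nuclei can condemn clean mitochondria, because in some cells that protein resides in both.

Your second source is the pineal. At 28 hpf, its projection neurons give a cxcr4b patch on each side of the midline, and these can persist in smoothened mutants that make no habenular progenitors. Even wild types have little or no habenular signal yet, and only on the left. You could call a severe allele harmless.

Collect your own batch at about 36 hpf. Add HuC/D immunostaining and a nuclear dye, and take dorsal confocal sections. Draw the pineal boundary by anatomy, since HuC/D labels neurons in both structures, then score left and right habenulae individually. Make sure that essentially all stage-matched siblings are positive. Grow the remainder to 48 hpf and confirm with brn3a, ignoring the neighbouring tectum.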